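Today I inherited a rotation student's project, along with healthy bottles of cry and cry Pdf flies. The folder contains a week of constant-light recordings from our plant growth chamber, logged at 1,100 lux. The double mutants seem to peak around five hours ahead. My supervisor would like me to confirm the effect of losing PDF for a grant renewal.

Normally I would rerun the same conditions, but that could simply reproduce a lead peculiar to bright light. In dim light these double mutants can lag instead, while cry flies stay almost where they were. I will record both stocks at around 30, 300 and 1,000 lux, keeping temperature and entrainment alike. Because the mutant rhythm soon fades, I will compare circular means of day-two cosine peaks at each level. Unless the mutants lead everywhere, the renewal must tie the earlier peak to the intensity that produced it.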